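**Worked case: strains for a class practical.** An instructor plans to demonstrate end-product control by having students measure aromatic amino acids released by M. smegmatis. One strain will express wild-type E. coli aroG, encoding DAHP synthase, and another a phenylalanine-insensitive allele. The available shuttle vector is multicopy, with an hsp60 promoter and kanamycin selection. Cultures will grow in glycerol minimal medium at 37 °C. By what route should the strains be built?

One construct combines continuous expression with an enzyme that no longer limits entry to its pathway. In any host that uses the promoter, this combination can siphon off precursors or accumulate products. If growth suffers enough, a perfectly good ligation appears to have failed.

The customary cloning host, DH5α, does use hsp60. With mycobacterial trpE under this promoter, it can yield the wild type but no feedback-resistant clones, probably owing to toxicity, and neither nutrient-rich plates nor an absent partner subunit is a dependable defence. AroG is a different enzyme and may be tolerated, but the instructor risks having only half the demonstration.

The prudent route is to prepare electrocompetent M. smegmatis first and give them most of the variant ligation, made directionally and desalted into water. The entire recovery is plated on 25 µg/mL kanamycin and incubated for three to five days. A little of each ligation can test DH5α meanwhile, and finding only wild-type clones would point to selection against the variant. Mycobacterial colonies are screened by PCR across a cloning junction, and the promoter and whole gene are sequenced from PCR products, so that the variant plasmid never has to survive in E. coli.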